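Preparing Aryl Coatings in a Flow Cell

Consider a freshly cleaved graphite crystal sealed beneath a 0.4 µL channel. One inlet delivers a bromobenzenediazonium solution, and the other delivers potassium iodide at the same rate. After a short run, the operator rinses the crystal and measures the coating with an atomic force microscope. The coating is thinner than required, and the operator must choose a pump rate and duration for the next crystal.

Use flow to maximise the surviving radicals, and use duration to build thickness. Simply slowing the pumps can leave a monolayer, just as very fast pumping does, apparently because the iodine byproduct accumulates and scavenges aryl radicals. Begin with total flow equal to channel volume divided by 0.2 seconds, here 60 µL/min per inlet. Since this guideline rests on one geometry, also test one third and three times that rate for equal durations. Adopt the rate giving the thickest coating, then prolong the run, allowing hours for a few nanometres.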